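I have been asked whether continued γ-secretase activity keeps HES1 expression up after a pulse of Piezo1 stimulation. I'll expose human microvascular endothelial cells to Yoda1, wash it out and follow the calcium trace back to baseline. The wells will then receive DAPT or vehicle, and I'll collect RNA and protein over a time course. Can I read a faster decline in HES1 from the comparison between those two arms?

These decay curves come from wells that all receive the same pulse and differ only in what is added afterwards. Each point reflects how much HES1 message has been made and how much has been degraded by then.

Could the arms differ in how strongly they were stimulated? That would be a concern if DAPT went in with Yoda1. In static cardiac microvascular cultures, giving it together with 0.5 µM Yoda1 lowers the calcium response, so a modest downstream loss can't simply be assigned to γ-secretase. But my drug arrives after the agonist is gone and calcium is back at rest. It cannot shrink a response that has finished, so I need no extra control for weaker stimulation.

I'll include unstimulated wells, confirm on the blot that DAPT lowers cleaved Notch1, and express the results against a common vehicle control. Then I'll compare DAPT with vehicle at each time as planned, and take a faster decline as support for continued γ-secretase activity sustaining HES1.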